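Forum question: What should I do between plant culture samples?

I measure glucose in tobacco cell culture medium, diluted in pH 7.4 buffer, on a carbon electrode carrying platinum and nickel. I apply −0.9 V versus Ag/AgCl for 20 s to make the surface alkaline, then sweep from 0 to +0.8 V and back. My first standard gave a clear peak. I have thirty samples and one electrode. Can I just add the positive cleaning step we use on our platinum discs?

Best answer: Use a mildly negative hold instead, starting at −0.2 V for 60 s. Your platinum mainly makes hydroxide, while NiOOH oxidizes the glucose, so nickel is the surface to look after. Even holding at 0 to +0.2 V makes reuse worse. The likely reason is that negatively charged gluconate sticks to oxidized nickel and lets go at slightly negative potentials.

With the stirrer off, apply your pulse, scan immediately, hold at −0.2 V in that same solution, and only then change samples. Don't count on the next −0.9 V pulse to do the cleaning. With that alone, the response fades and later samples read low.

The mechanism is unproven, the setting is not fully optimized, and strongly anodic cleaning is untested here. Check by repeating your top standard on separate electrodes, one without a hold and others with holds near −0.2 V. Keep whichever drifts least, watching raw currents because peak ratios can conceal lost sites. Finally, make sure that blanks return to baseline and that glucose spiked into your medium is recovered.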